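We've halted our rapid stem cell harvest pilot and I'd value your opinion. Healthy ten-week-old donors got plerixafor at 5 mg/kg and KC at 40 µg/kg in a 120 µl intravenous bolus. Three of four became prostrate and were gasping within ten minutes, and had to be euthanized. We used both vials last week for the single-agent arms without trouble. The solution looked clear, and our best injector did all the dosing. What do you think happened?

Most likely it was giving both at once. Plerixafor and intravenous KC at these doses can be rapidly lethal together, yet tolerated when plerixafor goes in 20 minutes earlier. Last week's results argue against bad vials or either drug alone.

1. Check the dilution arithmetic and leftover mixture's pH, since a mixing error is the main alternative.
2. Ask your vet for lung histology. Neutrophil plugging would implicate KC, while clear lungs would favor direct plerixafor toxicity.
3. With approval, restart with separate injections, giving plerixafor first, subcutaneously. Give a reduced KC dose, say 10 µg/kg, slowly intravenously at least 20 minutes later (45 suits the stem cell peak), and harvest 15 minutes afterward. The effect of timing may not hold in every lab, so check tolerance one mouse at a time, watching continuously.

If they still react, switch to subcutaneous GROβ at 2.5 mg/kg plus subcutaneous plerixafor, harvesting at 15 minutes.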